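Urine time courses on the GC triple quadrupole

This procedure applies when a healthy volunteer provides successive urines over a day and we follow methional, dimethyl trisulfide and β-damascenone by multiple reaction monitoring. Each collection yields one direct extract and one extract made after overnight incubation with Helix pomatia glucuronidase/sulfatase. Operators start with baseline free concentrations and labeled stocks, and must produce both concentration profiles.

Enzyme-treated urine can contain ten to thirty times more of these odorants, whatever the detector, although none has an obvious conjugation site.

1. Prepare a separate standard mix for digests, because assuming no change puts them above the curve.
2. Dose it as free concentration × urine volume × expected rise, so that standard matches analyte. Start near 10 for methional, 15 for dimethyl trisulfide and 30 for damascenone.
3. Test several collections, spiking after incubation, and correct toward 1:1, because these starting values have limited support and individuals vary widely.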